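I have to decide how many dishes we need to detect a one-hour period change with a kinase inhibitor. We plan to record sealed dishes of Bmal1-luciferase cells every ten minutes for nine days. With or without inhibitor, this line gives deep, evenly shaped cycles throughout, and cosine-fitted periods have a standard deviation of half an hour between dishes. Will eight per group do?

Evaporation is the usual fear over nine days, but the dishes are sealed.

What makes me pause is that my power calculation rests on the scatter from one analysis. Replicates can't reveal an error that their shared method gives them all. With a few shallow cycles, troughs can show significant shortening while falling crossings show lengthening, probably because the wave changes shape and moves each marker differently. Extra dishes wouldn't cure that.

But that takes marker shifts that are large for the span being timed, and I'll have about eight strong cycles of steady shape in both arms. Even displacing the last trough by an hour, over seven intervals, would alter the period by under nine minutes.

So I can size this normally. The effect is two standard deviations, which needs about six dishes per group for 80% power at the 5% level. I'll book eight and use the cosine fit.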